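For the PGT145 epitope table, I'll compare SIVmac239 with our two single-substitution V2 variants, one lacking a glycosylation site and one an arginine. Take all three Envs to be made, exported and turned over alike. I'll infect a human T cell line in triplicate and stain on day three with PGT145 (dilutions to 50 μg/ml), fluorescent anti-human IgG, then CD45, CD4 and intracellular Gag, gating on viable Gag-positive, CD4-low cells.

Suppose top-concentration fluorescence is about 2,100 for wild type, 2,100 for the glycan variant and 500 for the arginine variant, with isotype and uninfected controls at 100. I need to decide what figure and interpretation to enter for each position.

The fluorescence reports human IgG retained on the surface of infected cells. Without specific PGT145 recognition, it should sit near 100, as the isotype and uninfected controls do. Those controls make Fc-mediated sticking, secondary antibody binding and recognition of ordinary host glycans poor explanations, so even 500 represents real binding. Subtracting background gives 2,000, 2,000 and 400.

Less surface Env could mimic poorer recognition, but the arginine variant would need about fivefold less. That conflicts with the stated equivalence in production, export and turnover. Gating on Gag-positive, CD4-low cells also limits differences due to infection frequency or CD4-induced opening of Env.

Saturation could hide an affinity loss in the glycan variant, since two different affinities can give the same plateau. This requires both Envs to be nearly saturated at 50 μg/ml, roughly 330 nM, which should not be assumed for an HIV-1 antibody cross-reacting with SIV. The planned dilutions would reveal it as a shifted curve. Either way, an indispensable glycan would not leave full binding when removed.

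Finally, PGT145 recognises the assembled trimer apex, so the arginine substitution could remove a contact or alter local conformation. Either would make the residue a determinant of binding, so this limits only a claim of direct contact.

The glycan position should be entered as 100% of wild-type binding at 50 μg/ml, with that site not required for binding under these conditions. The arginine position should be entered as 20%, an 80% or fivefold reduction, with the residue important for PGT145 recognition and some binding remaining. Both figures should be labelled as background-subtracted binding, since neither measures affinity.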